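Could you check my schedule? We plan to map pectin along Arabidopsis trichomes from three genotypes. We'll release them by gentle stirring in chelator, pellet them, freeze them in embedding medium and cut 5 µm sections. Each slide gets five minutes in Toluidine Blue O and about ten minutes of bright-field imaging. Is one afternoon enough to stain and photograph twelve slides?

Mild isolation followed by a quick stain caught my eye, because anything still sealed up can escape detection. Proteins aggregated on beads, for instance, are incompletely identified after room-temperature digestion, possibly because the enzyme is kept out. Whole stirred trichomes similarly look pectin-poor after five minutes and should get about an hour, while vortexed ones colour promptly, probably through damage to their walls.

That delay probably depends on the dye having an unbroken wall to get into, and your sections won't present one. The blade exposes the wall's interior directly, however gently the cells were collected, so the usual few minutes applies. Twelve slides at fifteen minutes each comes to three hours. Book the afternoon and stain for five minutes.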